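A hit shared by every replicate of a gene-knockdown screen is easily taken as real. Yet when screens run for different numbers of generations, dividing abundance changes by generations can manufacture such hits. The changes need not grow proportionally, possibly because counts bottom out. More generally, replication cannot rescue a wrongly imposed relationship.

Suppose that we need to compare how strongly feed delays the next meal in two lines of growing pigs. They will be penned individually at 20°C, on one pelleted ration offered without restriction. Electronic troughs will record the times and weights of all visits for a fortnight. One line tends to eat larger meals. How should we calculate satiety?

Here too, groups differ in the quantity one is tempted to divide by, and any departure from proportionality would emerge as a group difference. Meal weight corresponds to generations, and the following interval to abundance change. The likely departures, though, are different: undigested earlier meals and a baseline wait. In rats these penalise large meals, so the large-meal pigs may falsely appear harder to satisfy.

We should therefore model what is in the gut, and regress intervals on that. The method is borrowed from rodents and needs validating in pigs.

1. Set fullness to zero after a long pause, and add each meal's weight as it occurs.
2. Across each gap, reduce the square root of fullness by k × gap/2, never below zero. Use one k, from emptying data if available.
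3. Regress interval on meal-end fullness, line and their interaction, with an intercept per pig, separating day from night.
4. Check that held-out predictions beat those from interval-per-weight ratios.
5. Compare slopes, repeating at 0.5 and 1.5 times k.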